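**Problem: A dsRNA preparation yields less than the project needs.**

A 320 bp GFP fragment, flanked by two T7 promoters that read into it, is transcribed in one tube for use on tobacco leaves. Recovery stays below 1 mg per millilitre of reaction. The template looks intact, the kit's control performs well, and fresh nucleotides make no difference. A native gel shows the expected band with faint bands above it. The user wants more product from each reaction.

Yields like this arise when both strands are transcribed from the same stretch of DNA. Polymerases travel toward each other and probably interfere, which fresh reagents cannot fix. The main remedy is to point the promoters outward and give each its own target copy. Expect roughly three to seven times more dsRNA.

1. Assemble, from left to right, three terminators that stop leftward transcription, the GFP fragment, a leftward T7 promoter, a spacer of about 225 bp, a rightward T7 promoter, a second GFP fragment, and three rightward terminators. T7, rrnB T1, T7 is a suitable terminator set.
2. Keep sense on the top strand in both copies. Inverting one makes both promoters produce the same strand.
3. Build the halves separately if the repeats hinder synthesis, and verify both in the final clone.
4. Linearize within the backbone, leaving the terminators attached.
5. Incubate 250 fmol of template per 20 µL at 37°C for two hours.
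6. Digest with DNase and RNase T1, and then purify. Terminators leave single-stranded tails, so their purity benefit depends on this trimming. Cutting the template at both outer target ends for run-off keeps the layout's yield advantage but gives more apparent multimers.
7. Calculate dsRNA in µg as A260 × 46.5 × dilution factor × volume in mL. Measuring before trimming and purification would inflate the result.
8. Estimate the full-length fraction on a native gel. Slower bands may be multimers, which elute later on non-denaturing ion-pair reverse-phase HPLC, while faster bands may be shorter duplexes.
9. Set the production volume from the pilot's full-length yield.

The evidence covers few targets and one set of reaction conditions, and longer incubations might narrow the gap, so run the old template beside the new one. This advice concerns in vitro synthesis. Inside E. coli, inward-facing promoters do as well or better at this length.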